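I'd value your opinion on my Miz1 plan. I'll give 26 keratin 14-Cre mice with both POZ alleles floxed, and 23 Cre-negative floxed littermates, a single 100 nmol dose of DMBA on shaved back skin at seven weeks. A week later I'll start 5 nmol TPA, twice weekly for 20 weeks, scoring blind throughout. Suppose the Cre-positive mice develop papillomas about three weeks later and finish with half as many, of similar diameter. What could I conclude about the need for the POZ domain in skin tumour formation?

Papilloma counts reflect how many initiated clones survive and grow to visible size, so the question is what else could halve that number, or hide a larger effect.

Cre itself differs between your groups. If the POZ domain were irrelevant, you would expect overlapping curves unless Cre alone removed half the tumours and delayed the rest by three weeks. That is a lot to ask of a constitutive keratin 14 driver that is generally well tolerated. A Cre-only cohort would close the gap, but I think this explanation unlikely.

Hair cycle stage also matters, because it affects the response to DMBA and Miz1 loss can disturb follicles. Seven weeks normally falls in the long second telogen, however, and a substantial share of one genotype would have to be out of phase to explain your result. Check the skin when you shave and watch for regrowth before dosing.

Finally, the remaining papillomas could arise from cells that escaped recombination, which would look the same from outside. Keratin 14-Cre acts throughout the embryonic basal epidermis and usually deletes efficiently, whereas half the normal yield would need many escapers or strong selection for them. Escape would also mean that you had underestimated the requirement, so it cannot explain away the reduction. Genotyping tumour epithelium will settle it, allowing for an unrecombined band from stroma.

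You could therefore conclude that the Miz1 POZ domain in keratinocytes is needed for efficient, timely DMBA/TPA papilloma formation. If the tumours are recombined, as I expect, it contributes without being absolutely required. Similar diameters suggest that it matters more for establishing papillomas than for their later enlargement, although size is a crude measure of growth. Because deletion precedes both treatments, you could not separate initiation from promotion, and these counts would not address progression to carcinoma.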